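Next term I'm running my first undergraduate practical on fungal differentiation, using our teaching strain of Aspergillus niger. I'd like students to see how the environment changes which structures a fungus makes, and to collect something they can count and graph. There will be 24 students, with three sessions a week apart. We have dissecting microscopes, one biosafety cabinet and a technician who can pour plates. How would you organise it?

I'd have students test how nutrient supply changes the balance between feeding hyphae and spore-bearing conidiophores. This is dependable, and the black heads are easy to count through a closed lid. Sclerotia, which are compact resting bodies, are rare on ordinary media, but the detergent Triton X-100 induces them in many A. niger strains and makes a good second experiment.

Use twelve pairs, each with four plates: malt extract at 20, 2, 0.2 and 0 g/L, all with 1.5% agar and poured to 25 mL. That makes 48 plates, so pour 60. Pilot the series a month ahead and adjust it until at least three levels give countable heads. Strains vary, so also pilot sclerotia: spread about 25 spores on standard malt extract agar with and without 1% (v/v) Triton, and grow for six days at 30°C.

In session one, students write predictions and spot 2 µL of suspension, at about 100,000 spores per mL, in each plate's centre. Rotate pairs through the cabinet at five minutes each while the rest practise counting on pilot plates. Seal with breathable tape and incubate at 25°C. Have the technician refrigerate everything around day four or five, before the heads become too crowded.

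In session two, they measure colony diameter and count heads in five 2 mm squares, using an acetate grid, halfway between centre and edge. Expect wide, ghostly colonies on poor agar and dense black ones on rich agar, which may need counting from enlarged photographs. Each pair then sets up the Triton comparison if your pilot worked, or its own comparison with a control, on the most countable medium. Temperature, 25 versus 35°C, is easiest, while added salt works if you pour plates ahead. A sterile coverslip over part of the agar shows nicely that conidiation needs contact with air.

In session three, they score that experiment, checking colony margins for sclerotia, and graph the pooled sclerotia per colony, or heads per square millimetre and diameters, against treatment. Each plate is one replicate, so they should average its colonies or squares first.

Keep grown plates closed and autoclave them afterwards, and offer photographs to anyone immunocompromised or with asthma or mould allergy. Swap fogged lids in the cabinet before class, and keep your pilot photographs as backup data.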